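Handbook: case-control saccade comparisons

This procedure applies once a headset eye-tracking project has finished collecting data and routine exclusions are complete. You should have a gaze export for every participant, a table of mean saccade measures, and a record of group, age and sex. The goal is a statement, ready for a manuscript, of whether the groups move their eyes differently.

Saccade measures come from a few consecutive samples, so tiny interruptions can shrink them. Unequal loss can therefore mimic a group effect after exclusions, even with typical losses below 1%.

1. Tally percent invalid samples per participant, because pass marks hide imbalance.
2. Run `outcome ~ group + age + sex`, then repeat with that percentage as a continuous covariate. Loss caused by the condition counts too, since it still distorts measurement.
3. Show both fits with confidence intervals. Claim robustness only for differences that persist, as the others could reflect tracking quality.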